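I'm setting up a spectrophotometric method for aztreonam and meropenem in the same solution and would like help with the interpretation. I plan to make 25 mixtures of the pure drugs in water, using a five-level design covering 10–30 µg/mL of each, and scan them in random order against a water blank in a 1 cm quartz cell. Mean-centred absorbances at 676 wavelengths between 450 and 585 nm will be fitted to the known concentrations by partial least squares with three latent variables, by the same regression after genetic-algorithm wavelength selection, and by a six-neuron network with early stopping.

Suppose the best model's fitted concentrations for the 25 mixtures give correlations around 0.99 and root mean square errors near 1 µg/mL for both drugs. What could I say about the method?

You could not say that the method measures either drug. Those figures would almost certainly reflect overfitting.

Aztreonam and meropenem are colourless at these concentrations in water. Their useful absorption lies in the ultraviolet, below about 340 nm, and you have no colour-forming reagent. Between 450 and 585 nm, you would be recording essentially noise and baseline variation.

A good fit is still easy to obtain because you have 676 variables and only 25 samples, and you are scoring the models on the mixtures used to build them. PLS chooses its latent variables for their covariance with concentration, so even three can reproduce much of the design from noise. The genetic algorithm adds a search for chance correlations, and the network has ample capacity to memorise the data. Early stopping cannot supply a missing signal, and choosing the best model adds further optimism.

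On new mixtures, expect correlations near zero and errors of roughly 7 µg/mL or more. That is what guessing 20 µg/mL every time would give for five evenly spaced levels. Refitting with shuffled concentrations would probably give a similarly impressive calibration.

Check first that the wavelength range is not a transcription or export error. Then scan fresh solutions over about 200–335 nm, keep wavelength selection and tuning inside the cross-validation, and judge the final model on independently prepared mixtures that played no part in choosing it.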